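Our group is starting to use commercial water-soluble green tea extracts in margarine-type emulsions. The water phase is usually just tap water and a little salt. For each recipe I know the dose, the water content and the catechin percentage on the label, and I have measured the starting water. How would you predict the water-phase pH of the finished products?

Work from each complete powder. Catechins alone suggest a nearly neutral pH, yet about 0.2% of a low-catechin extract can bring the water phase close to 4. Acid added to stabilise the catechins is a plausible cause, though the evidence is limited and brands may differ.

Start by reading the specification for acids, carriers and solution pH. Divide the dose by the water fraction, so that 0.2% in a recipe with 25% water becomes 8 g/L. Then, most importantly, dissolve your lot at that concentration in your process water and measure it.

If your water varies, make the same solution in distilled water and titrate it to pH 4.5. Expect a water phase below 4.5 only if the solution starts below that and needs more base than your water's alkalinity, both in meq/L.

Confirm by separating the finished emulsion at 80 °C and reading the cooled water beside an extract-free control. When you compare antioxidants, add a control acidified to the same pH, since acidity alters metal solubility and catechin stability.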